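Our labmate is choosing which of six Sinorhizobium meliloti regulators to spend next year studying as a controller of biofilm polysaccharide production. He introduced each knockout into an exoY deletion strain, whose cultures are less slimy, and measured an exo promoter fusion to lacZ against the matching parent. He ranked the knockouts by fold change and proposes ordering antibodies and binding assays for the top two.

The ranking may reflect how each knockout interacts with blocked polysaccharide synthesis. A shared deletion can turn a negligible effect into about a doubling, and need not affect all regulators equally. Before ordering anything, he should remeasure the knockouts and parent with exoY intact, in thoroughly dispersed cultures grown under his biofilm conditions, and rank by those mutant-to-parent ratios with confidence intervals. Running the exoY strains alongside gives a separate interaction test by two-way ANOVA on log activity. Evidence for this distortion comes from one case in another species, so that test will show whether it applies.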